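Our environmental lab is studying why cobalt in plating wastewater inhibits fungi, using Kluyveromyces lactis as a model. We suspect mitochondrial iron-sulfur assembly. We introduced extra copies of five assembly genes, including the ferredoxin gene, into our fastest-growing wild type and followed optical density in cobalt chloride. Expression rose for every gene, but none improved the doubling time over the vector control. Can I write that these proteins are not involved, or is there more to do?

Those negatives do not exclude them, because a vigorous host may gain nothing from extra copies of a real target. In baker's yeast, additional ferredoxin protects against copper when the respiratory regulator Hap1 is defective, but shows no benefit when Hap1 works. That evidence is narrow and the mechanism is unproven, so treat it as a reason for a pilot with cobalt.

Pair your wild type with a related strain that has a mild mitochondrial defect but still grows well. Verify the defect, since Hap1 need not play the same role in your species. Avoid strains lacking superoxide dismutase or methionine sulfoxide reductases, where protection may disappear or turn into harm.

Adjust cobalt to slow both hosts similarly. Compare ferredoxin with empty vector, with and without metal, in three independent experiments, using ln(2)/doubling time. If protection emerges, rescreen all five genes in that host.

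Also test partially disabled alleles in your present strain at a barely inhibitory dose, since hypersensitivity can reveal what added copies miss. Measure cluster damage directly before naming a target.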